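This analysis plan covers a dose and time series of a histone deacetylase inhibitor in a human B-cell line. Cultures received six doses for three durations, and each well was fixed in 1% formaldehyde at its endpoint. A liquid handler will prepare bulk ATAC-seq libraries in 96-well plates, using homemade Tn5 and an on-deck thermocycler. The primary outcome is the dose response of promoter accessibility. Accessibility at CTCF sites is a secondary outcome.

Tagmentation will run at 55 °C for 30 minutes without shaking. The customary 37 °C suits native nuclei, but fixation reverses the preference, and keeping that setting would forfeit about a third of the attainable transcription start site (TSS) enrichment. Homemade enzyme will be matched in activity to commercial Tn5.

Because support for this choice is narrow, spare vehicle wells will first be processed at both temperatures. We will jointly assess TSS enrichment, defined as maximum aggregate coverage near TSSs over coverage 2 kb away, mitochondrial fraction, and nuclear reads in independent peaks. Similar fractions in peaks will not count as evidence of equivalence. After promoter coverage is checked, one temperature will be locked for all plates.

Minimum depth will equal required nuclear reads / (1 − mitochondrial fraction). We provisionally allow for losing about half, with greater losses in the hotter reaction.

Promoter counts will be modelled on dose, duration, their interaction and plate. We accept slightly reduced enhancer coverage and assume no benefit for CTCF sites, where the evidence is mixed.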